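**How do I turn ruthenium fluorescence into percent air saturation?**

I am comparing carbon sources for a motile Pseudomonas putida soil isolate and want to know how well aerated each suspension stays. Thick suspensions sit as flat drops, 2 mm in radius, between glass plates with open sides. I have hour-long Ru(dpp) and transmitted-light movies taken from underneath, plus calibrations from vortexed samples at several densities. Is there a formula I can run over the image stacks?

**Best answer**

There is, but apply it only where the cells remain suspended. Bacteria that lose motility in an anoxic centre fall onto the lower plate and scatter light between the dye and your objective. The formula reads that loss as oxygen. For illustration, with a dye 7.5 times brighter without oxygen than in air, losing half the light turns zero into about 15% saturation. The real bias has not been quantified.

Vortexed standards have no bottom layer, whatever their density. Transmitted light averages over depth, so it may not provide a correction either.

1. Estimate penetration as L = √(D·c_sat/(k·n)), using oxygen diffusivity D, saturation concentration c_sat, cell density n and your isolate's per-cell uptake k on each substrate. Expect a core if L is below your 2 mm radius.
2. Outline the dense core from transmitted light, independently of the dye, and verify under high magnification that its cells are immotile.
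3. Redraw it in every frame. Cores can appear in minutes and later persist or erode.
4. **Exclude that region from conversion and report it as inferred anoxic.** If there is no core, keep the entire drop.
5. Subtract background and average the motile shell's signal by distance from the edge. Flag the dense rim band, which may scatter too.
6. Divide by the air-saturated signal to get F. Percent saturation is 100 × (F₀/F − 1)/(F₀ − 1), with F₀ the anoxic-to-air brightness ratio. Substitute an empirical curve if your standards depart from linear Stern–Volmer behaviour.
7. For total oxygen, integrate across the shell alone.

The shell should initially be about L wide, with oxygen vanishing at its inner boundary. A rebound further in signals the artefact, because glass supplies none. Leave the edge free to fall below saturation.

This procedure comes from E. coli, so watch how your isolate responds to oxygen loss. It may fail if cells keep swimming anaerobically or stop for unrelated reasons.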